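Dear Student,

What else does a treatment touch on its way to giving you a number? Microscopists apply an electric field to a liquid crystal and follow the molecules' rotation by scattered light. The field also changes the refractive index, disturbing the focus, so some apparent differences between depths come from light collection alone.

Fly geneticists meet something comparable. Overactive growth signalling reduces a protein and a microRNA used to track the regulator Yorkie, although Yorkie's activity shows no detectable drop. Possibly a death-promoting response suppresses both. In either field, the intervention changes the indicator independently of what it indicates.

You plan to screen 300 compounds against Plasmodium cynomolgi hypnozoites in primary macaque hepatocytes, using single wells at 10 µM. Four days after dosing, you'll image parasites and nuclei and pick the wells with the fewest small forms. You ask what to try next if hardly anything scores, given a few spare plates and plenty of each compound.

Your number also needs an intermediate step that the treatment can reach, and blocking such a step makes success look like failure. The microscopist must collect light, the fly must maintain its marker, and your culture must dispose of damaged parasites. In P. vivax, disposal appears to need healthy hepatocytes, and counts often rebound at toxic doses. I suspect the same in your species, in which case a disappointing screen could conceal selective compounds.

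Before trying higher doses or another library, go back to the nuclei counts. Take every compound causing about 20% loss or more, including those with undiminished parasites, and spend your spare plates on 1 and 0.1 µM. If my suspicion holds, a masked active should reduce parasite counts as host health returns. Expect most to be merely toxic. Confirm any exceptions with a duplicate dilution series, requiring inhibition where nuclei are preserved.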